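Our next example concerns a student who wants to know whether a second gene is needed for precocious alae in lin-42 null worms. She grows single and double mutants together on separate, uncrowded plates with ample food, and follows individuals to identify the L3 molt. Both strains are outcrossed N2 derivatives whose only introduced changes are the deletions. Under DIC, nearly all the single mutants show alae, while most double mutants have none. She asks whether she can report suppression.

When would we hesitate over a result like this? We would hesitate if a fluorescent marker had come along in the cross. Some integrated multicopy hypodermal reporters suppress this phenotype on their own. In a lin-42 null, scm::gfp can remove almost all early alae and mlt-10::gfp can remove most, while an elt-5 mCherry reporter seems to have little effect. The evidence is narrow, but it is enough that we test each reporter before carrying penetrance between marked and unmarked strains.

Now look at her genotypes. They contain the deletions and nothing else, and she saw the alae by DIC. There is no array to interfere, so she has no reporter control to build. She has also matched feeding and staging.

She should therefore analyze the experiment in the ordinary way. She tabulates absent, partial and complete alae, then compares the any-alae and complete-alae fractions with Fisher's exact test. If the test supports the drop, she reports that losing the second gene suppresses precocious alae.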